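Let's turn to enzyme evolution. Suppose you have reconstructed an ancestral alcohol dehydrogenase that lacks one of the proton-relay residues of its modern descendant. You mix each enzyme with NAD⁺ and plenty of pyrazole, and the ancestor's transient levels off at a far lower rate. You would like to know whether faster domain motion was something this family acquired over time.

Before telling that story, ask what you timed. Once bound, pyrazole still has to give up a proton, and flooding the cell cannot hasten a first-order event. Perhaps evolution simply improved proton transfer.

So watch both proteins' tryptophan fluorescence with chemically different traps, including trifluoroethanol and caprate. If closing happens before capture, each protein must keep its closing constants whichever trap follows. Fit the fastest trap's full curves, and compare those model-dependent estimates. If the ancestor catches up when you switch traps, your pyrazole gap was no evidence for evolving motion.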